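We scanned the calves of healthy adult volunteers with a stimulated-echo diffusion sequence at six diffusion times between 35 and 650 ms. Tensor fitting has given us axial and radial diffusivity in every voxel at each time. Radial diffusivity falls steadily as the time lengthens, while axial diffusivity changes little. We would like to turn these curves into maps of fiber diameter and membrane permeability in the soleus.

Water crossing muscle fibers starts with a free diffusivity D0 and slows as it meets membranes of permeability κ. In the random permeable barrier model, each membrane resists passage as much as a length ℓ = D0/(2κ) of free medium on either side. This defines a time scale τ = ℓ²/D0 and, for fibers of diameter a, a membrane density ζ = 2ℓ/a. Rearranging gives

a = 2√(D0·τ)/ζ and κ = √(D0/(4τ)).

Many τ and ζ pairs produce almost the same curve, so noisy voxels need constraints. Axial diffusivity (AD) looks like a natural value for D0, but it is probably about 10% too high. A curve that starts too high must fall sooner and further to meet the data. Thus τ shrinks and ζ grows, which lowers diameter, potentially by tens of micrometers, and raises permeability. D0 should therefore come from the radial curves themselves.

1. Suppress noise by averaging each volunteer's radial diffusivity over a large muscle region at each time, then fit D0, τ and ζ freely.
2. Divide D0 by mean AD above 50 ms. Expect about 0.9, with D0 near 1.6 µm²/ms.
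3. Fix each volunteer's D0 to the cohort ratio times their mean AD.
4. Bound τ around the regional estimates, typically 350–750 ms.
5. Match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise matching your data. Take the median of the best matches.
6. Repeat with D0 shifted by ±10%. Crowding at the lowest τ suggests excessive D0, and crowding at the highest suggests the reverse.
7. Compare your histograms with random parameter draws, which already give believable diameters of mostly 25–100 µm.

Substituting D0 = 1.6 and these bounds confines κ to 23–34 µm/s before any voxel is fitted, so base biological comparisons on diameter. The 0.9 ratio lacks histological confirmation, so keep the regional free fits as a cross-check.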